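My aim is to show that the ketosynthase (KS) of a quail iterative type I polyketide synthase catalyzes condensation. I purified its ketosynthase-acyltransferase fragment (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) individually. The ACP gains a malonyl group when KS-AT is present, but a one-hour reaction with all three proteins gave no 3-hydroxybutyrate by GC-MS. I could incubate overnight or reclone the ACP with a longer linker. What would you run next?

Run *E. coli* holo-ACP beside the quail carrier before trying either change. An excised ACP can be loaded well and still yield nothing with a competent KS, even after its linkers and conditions are varied. A naturally free-standing carrier may work instead. Support comes from just one bird synthase, so let your own comparison decide.

1. Use mass spectrometry to match holo concentrations, confirm KS priming and check malonyl loading of both carriers, with and without AT.
2. Combine 100 µM of either ACP with 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. Use 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
3. Hold 50 µL at room temperature for three hours, then hydrolyze in 0.35 M KOH for 20 minutes at 65 °C.
4. Acidify, extract into ethyl acetate, dry, silylate and compare with authentic 3-hydroxybutyrate by GC-MS. Include cerulenin and KS cysteine-to-alanine controls.

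KS-dependent product with only the bacterial carrier shows that your KS works and implicates the excised ACP. Two blanks are inconclusive. In that case, check that KR reduces each acetoacetyl-ACP, suspect the KS fragment too, and try the full-length protein.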